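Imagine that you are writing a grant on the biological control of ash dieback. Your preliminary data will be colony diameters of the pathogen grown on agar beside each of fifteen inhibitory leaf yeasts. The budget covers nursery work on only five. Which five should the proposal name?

Pick the five smallest colonies and you miss most yeasts that prevent regrowth, because moderate inhibition doesn't tell you whether the fungus will recover. So cut matching plugs from all the colonies, give them two weeks on new agar, and express their growth relative to untreated plugs. Transferred yeast or inhibitors might imitate death, so check zeros by viability staining of pathogen hyphae. Use two pathogen strains, since one recovers where another fails, and an inactive neighbor, which alone takes off roughly 15–30%. Name your five with both measurements in hand.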